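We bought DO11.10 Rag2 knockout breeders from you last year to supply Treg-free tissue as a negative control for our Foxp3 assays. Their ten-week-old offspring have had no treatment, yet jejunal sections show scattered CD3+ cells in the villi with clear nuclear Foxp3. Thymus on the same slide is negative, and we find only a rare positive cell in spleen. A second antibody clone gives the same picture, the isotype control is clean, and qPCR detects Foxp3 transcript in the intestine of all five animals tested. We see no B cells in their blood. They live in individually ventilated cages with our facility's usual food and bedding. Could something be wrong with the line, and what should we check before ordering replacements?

I'm an AI assistant rather than your supplier, but the line is probably fine, and I wouldn't reorder yet. Your controls support real Foxp3 expression, and the negative thymus and absent B cells fit an intact Rag2 knockout. These mice lack thymic Tregs, but their naive T cells can become Tregs in the gut without any ovalbumin, probably by cross-reacting with food or microbial antigens. On ordinary chow, the Foxp3+ share of intestinal CD4 cells can even exceed wild type while the spleen stays nearly negative, so replacements could well do the same. This isn't seen in every facility, so confirm it in your colony.

I'd check these in order:

1. Move a breeding pair onto an egg-free purified diet, ideally amino acid based, and compare four or five offspring with age-matched mice on chow. This is the most informative test, as the jejunal location points to food. Expect fewer positive cells, though probably not zero. Switching adults is less reliable because existing Tregs can persist.
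2. While that runs, rule out ovalbumin in their food. Ask about egg in the chow, breeder diet, treats and gels, including shared production lines. An egg ELISA helps, although it can miss heat-processed protein.
3. Ask whether anyone nearby feeds ovalbumin. Ventilated cages won't prevent transfer through bottles, scoops or changing stations, so use dedicated supplies and have your cages changed first.
4. If many cells remain, consider stimulation by gut microbes. Examine the colon too, and see whether antibiotics from weaning reduce them.
5. Confirm the line by Rag2 and transgene PCR, and check that essentially all CD3+ CD4+ cells, including the intestinal Foxp3+ ones, stain with KJ1-26. A wrong genotype or a clear clonotype-negative T cell population would justify contacting the supplier.

Their thymus can serve as your negative tissue, but don't treat their gut or spleen as Treg-free, even on purified diet. For a dependable intestinal negative, use a Rag knockout without a TCR transgene, which has no mature T cells to convert. A neighbouring lab may have spare tissue. Process it identically and mount it beside wild-type jejunum, where the Foxp3-negative CD3+ cells also give you an internal control.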